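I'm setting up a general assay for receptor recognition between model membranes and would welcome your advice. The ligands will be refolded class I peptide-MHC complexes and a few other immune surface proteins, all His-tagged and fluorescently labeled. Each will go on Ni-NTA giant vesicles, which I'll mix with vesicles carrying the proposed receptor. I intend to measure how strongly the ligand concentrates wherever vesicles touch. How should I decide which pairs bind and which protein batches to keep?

The usual approach is to mix the two populations and treat every enriched contact as receptor binding, but ligand vesicles also meet each other. Class I peptide-MHC prepared like yours makes them adhere and accumulates at the junction with no receptor in the sample. Commercial PD-L1 does so too. Many other proteins on the same anchor, including CD80, CD47 and CD58, show no clear self-binding, so one well-behaved ligand tells you little about the next.

Here is the plan I would follow.

1. Before adding any receptor, image each ligand on its own at the loading you will use in the assay. Include a lipid dye in those vesicles. This step matters most, because it shows what the ligand can do unaided.

2. In the same session, prepare CD58 vesicles alone as a negative control, and CD2 vesicles mixed with CD58 vesicles as a positive control.

3. Measure the background-corrected intensity at each contact and on the free membrane of both vesicles. Divide the contact value by the sum of the two free values. Mere overlap gives 1. Do the same for the lipid dye.

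4. Call a ligand self-binding if its ratio is above both CD58 alone and the lipid dye. Repeat the check if you move to a sparser coat, another anchor, unlabeled protein or class II MHC, as the result could go either way.

5. Give ligand and receptor vesicles different marks, so that every contact can be identified. A lipid dye will do for a receptor you cannot label.

For ligands that don't self-bind, carry on with your assay. For those that do, count only contacts with marked receptor vesicles, and run a parallel sample with marked vesicles that lack the receptor. Call the pair binding, and keep the batch, when enrichment with the receptor is clearly greater than without it.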